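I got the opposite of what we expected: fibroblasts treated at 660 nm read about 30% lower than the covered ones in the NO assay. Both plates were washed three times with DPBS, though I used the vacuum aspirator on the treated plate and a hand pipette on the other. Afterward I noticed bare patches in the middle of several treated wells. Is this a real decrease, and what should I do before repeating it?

It probably isn't a real decrease. The bare patches suggest that the aspirator stripped cells from the treated plate, and fewer cells give less signal. Because the wash method differed along with the light, this run can't separate the two.

If you still have the plates, image both or stain them with Hoechst or crystal violet. Roughly 30% fewer cells in the treated wells would account for the result, though I wouldn't rely on normalization to rescue the data.

Before repeating, wash a spare, unirradiated plate half by vacuum and half by hand, then run the assay. Patches and lower readings on the vacuum side would confirm the cause. For the real experiment, hand pipette everything with warm DPBS containing calcium and magnesium, which helps cells stay attached. Tilt the plate, keep the tip against the wall, and never let the wells dry. Photograph them before and after washing, normalize to cell number, and include an NO donor control.

If cells lift even with gentle washing, coat the wells with collagen or fibronectin. If they lift only after irradiation, check the medium temperature and lower the irradiance, since heating is the next suspect. I'd believe a decrease that persists across three independent runs with intact monolayers and matched temperatures.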